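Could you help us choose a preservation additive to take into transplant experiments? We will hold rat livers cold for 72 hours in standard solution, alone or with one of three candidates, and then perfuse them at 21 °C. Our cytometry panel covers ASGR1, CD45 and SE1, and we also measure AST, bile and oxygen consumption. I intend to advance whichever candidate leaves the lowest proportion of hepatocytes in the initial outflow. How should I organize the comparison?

Change the sample first, or you could discard your best additive. Severe injury delays the appearance of intact hepatocytes. A candidate that reduces severe damage to moderate damage could therefore raise their initial share severalfold, while a useless one looks protective.

1. Add fresh and 24-hour controls to your untreated 72-hour group.
2. Set aside the first 100 ml, and recirculate about 400 ml for three hours under fixed pressure limits.
3. Harvest the mixed perfusate before flushing, so that it includes cells released throughout recirculation. Pellet at 200 g and stain within an hour.
4. Express ASGR1-positive cells lacking CD45 and SE1 as a percentage of whole nucleated cells. Inspect absolute counts too, since an additive that changes leukocyte release would shift this percentage.
5. Verify that the controls rise in order of storage time. The assay is only lightly validated, so this check matters.
6. Favor the candidate with the lowest recirculated share, provided AST, bile and oxygen consumption agree.

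Expect considerable scatter between livers, and treat close candidates as tied. Only your transplant experiments can establish graft survival.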